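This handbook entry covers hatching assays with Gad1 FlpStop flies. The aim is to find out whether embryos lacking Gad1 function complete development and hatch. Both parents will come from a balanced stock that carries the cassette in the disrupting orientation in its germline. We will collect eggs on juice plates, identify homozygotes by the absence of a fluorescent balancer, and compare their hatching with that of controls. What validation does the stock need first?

Validate this stock by PCR and complementation, as you would any inherited mutant.

Extra checks are needed when an experiment relies on Flp inverting a cassette in a chosen cell type and on tdTomato marking those cells. The Gad1 FlpStop allele, for example, leaves adult Mi1 neurons dark despite GAL4 and Flp, while labelling many neurons with a pan-neuronal driver. Here the embryos inherit the cassette already in the disrupting orientation. Neither somatic inversion nor reporter expression plays any part in the assay.

1. Confirm the insertion and its orientation by PCR. Pair a primer in the flanking genomic DNA with one inside the cassette at each end, and include wild-type DNA as a negative control. This establishes that the stock contains the intended allele.

2. Cross the stock to an independent Gad1 loss-of-function allele or a deficiency that removes the gene. Score the progeny carrying both mutant chromosomes. Failure to complement shows that the chromosome lacks normal Gad1 function, which PCR alone cannot establish.

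3. Set up timed egg collections from the balanced stock and from a background-matched control. Keep temperature and humidity the same, because both affect hatching.

4. Sort embryos once the balancer marker is clearly visible, and exclude unfertilised eggs. These also lack the marker and would otherwise be counted as mutants that failed to hatch.

5. Divide the number hatched by the number of fertilised embryos for each genotype. Repeat with independent collections so that one poor plate does not determine the answer.

6. Run the same assay on embryos carrying the allele over the independent mutation or deficiency. A matching defect argues against an unrelated recessive mutation on the FlpStop chromosome.

No pan-neuronal cross or red-cell count is required. Once the PCR and complementation results agree, go ahead with the hatching comparison.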